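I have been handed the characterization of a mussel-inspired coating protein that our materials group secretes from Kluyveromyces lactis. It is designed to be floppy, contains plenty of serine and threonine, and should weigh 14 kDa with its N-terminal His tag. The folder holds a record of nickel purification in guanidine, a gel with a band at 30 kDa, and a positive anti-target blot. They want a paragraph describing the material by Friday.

What here tells me that both ends are present? Nothing does. The antibody needs only its epitope, and O-mannose could carry a short piece up to 30 kDa. I would like to trust the resin, but tagless fragments can copurify even in guanidine, probably through their own histidines. The evidence for that is narrow and comes from Pichia, so I need to check it in this yeast and cannot borrow a mass correction.

First I will see whether cutting after a lysine or arginine could free a Ser/Thr-rich piece with a histidine cluster but no tag. If so, that piece is a leading suspect.

Next I need an anti-His blot alongside the target blot, plus a stained gel that retains small peptides, in case the tag is down there. Edman sequencing of the main band deserves the budget. The residues from its start to the construct's end, times 110 Da, will give me an upper limit on polypeptide mass. I will also request a C-terminally tagged construct to check the other end.

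Friday's paragraph will say "target-reactive, apparently 30 kDa, possibly truncated."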